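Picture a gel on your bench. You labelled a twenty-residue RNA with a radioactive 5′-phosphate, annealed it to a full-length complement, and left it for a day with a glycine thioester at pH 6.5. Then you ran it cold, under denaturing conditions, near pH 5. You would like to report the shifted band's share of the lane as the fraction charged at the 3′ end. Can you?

Yes, divide the shifted signal by shifted plus unshifted, and report it. A 5′-phosphate misleads when it sits on the very residue being acylated, as in AMP. There it suppresses the reaction, probably by raising the diol's pKa, which is why we choose plain nucleosides as small models. Your label is at the far end of the strand. The reacting residue carries RNA's normal diester, and pairing suppresses internal acylation. Laboratories have had mixed results with this chemistry, so check your assignment with a 3′-phosphate version, which should barely shift.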